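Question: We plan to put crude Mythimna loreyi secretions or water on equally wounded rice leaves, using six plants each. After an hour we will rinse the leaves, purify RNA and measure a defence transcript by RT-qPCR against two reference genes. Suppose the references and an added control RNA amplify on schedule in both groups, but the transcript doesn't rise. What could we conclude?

Best answer: A negative after treatment with an unpurified fluid raises the possibility that something in the fluid silenced the assay. That requires an interfering substance to be present and active during detection. It is in luminol assays of rice leaf strips, where these secretions dim the light enough to hide a real peroxide burst.

You have no luminol reaction, and you are assaying purified RNA. Normal amplification of the added control shows that nothing is holding back the reaction in those extracts.

Read the result in the ordinary way. Report the fold change with its confidence interval, and say that crude secretions caused no detectable induction of this transcript beyond wounding at one hour.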